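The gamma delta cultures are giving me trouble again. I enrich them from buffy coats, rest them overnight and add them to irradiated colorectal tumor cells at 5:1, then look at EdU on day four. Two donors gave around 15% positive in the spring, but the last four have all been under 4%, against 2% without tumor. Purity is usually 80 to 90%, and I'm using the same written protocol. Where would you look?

I'd look first at something that has changed since spring without changing the protocol, especially the IL-2, serum lot or tumor stock. Four failures running makes that my bet, although two good donors is a thin baseline and they may simply have been unusually responsive.

Start with growth support, because purified gamma delta cells make little IL-2 and divide poorly without it. Try a fresh vial at 100 IU/mL, or 10 ng/mL IL-15, and the spring serum if any remains. If you don't normally add cytokine, the earlier preparations may have had help from contaminating cells. Next, test the tumor for mycoplasma, thaw a vial from spring or earlier, and confirm the irradiation dose.

Then consider the starting cells. Buffy coats held longer or chilled can respond badly, so check collection times, process within a day and measure viability after the rest. Check whether the enrichment kit changed, and favor negative selection to leave the receptor untouched. Stain for Vδ1 and Vδ2 too, since the same purity can hide very different populations.

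To separate these in one experiment, use two donors, ideally including frozen cells from a spring responder. Compare current and early tumor in old and fresh medium with cytokine, with matching no-tumor wells. Add plate-bound anti-CD3 plus IL-2 as a positive control, and tumor pulsed overnight with 5 to 10 µM zoledronate, then washed. Include a dividing cell line to check the EdU, since the click reaction's ascorbate additive goes off and should be made fresh.

If the cell line stains poorly, it's detection. If only anti-CD3 and the cocultures fail, it's the T cells or medium. Rescue by early tumor implicates your current stock, while a response only to anti-CD3 and zoledronate suggests healthy cells that barely recognize untreated tumor.

Read on day six as well, since a short pulse can miss a late peak. If division stays low, expand with zoledronate and IL-2 for 10 to 14 days and measure CD107a or killing, accepting that this selects for Vδ2 cells.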